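To learn which form of a reagent reaches a site inside an ion channel, physiologists vary that form's abundance and time the reaction. At high concentrations, a large cut barely slows it, probably because the reaction is waiting for the channel to expose the site.

In general, a response near its upper limit says little about how much of its cause has been taken away.

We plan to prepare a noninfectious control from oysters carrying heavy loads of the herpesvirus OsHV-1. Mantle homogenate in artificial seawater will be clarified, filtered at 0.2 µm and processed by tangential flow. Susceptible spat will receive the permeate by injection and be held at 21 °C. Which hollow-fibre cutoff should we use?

Virus corresponds to the abundant reagent, and mortality to the reaction rate. Substantial removal may therefore buy almost no survival, leaving a control that kills. The remedy differs, however. The physiologist dilutes to regain a graded response, whereas we must show that our material is harmless at working strength.

Despite the virion's size, 750 kDa fibres can let through about 5% of OsHV-1. This twentyfold lower dose can be about as lethal as the original, probably because both exceed what maximal mortality requires. Select the membrane by whether its filtrate infects.

1. Begin with 500 kDa, the widest cutoff known to have yielded nonlethal permeate. The evidence is thin and concerns feed already depleted of virus.
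2. Restore fractions to the starting volume with virus-free seawater.
3. Multiply each qPCR concentration by the injection volume to obtain the dose per animal.
4. Compare survival with permeate, feed and seawater, treating qPCR-positive permeate as infectious meanwhile.
5. Refilter or lower the cutoff if infectivity remains.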